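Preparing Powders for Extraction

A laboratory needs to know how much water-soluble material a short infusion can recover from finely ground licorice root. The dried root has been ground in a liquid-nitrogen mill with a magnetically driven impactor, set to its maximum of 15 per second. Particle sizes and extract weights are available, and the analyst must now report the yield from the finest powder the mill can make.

Reporting this yield could understate what is attainable, because the fastest setting may leave particles twice as coarse as an intermediate one. Extra grinding may not close that gap.

First mill equal loads at 8, 10, 12 and 15 per second, each for four 3-minute cycles. Choose the rate giving the smallest surface-weighted mean diameter by laser diffraction. Only then vary duration, taking the shortest time at which size levels off, and repeat the infusion. Evidence for an intermediate optimum is narrow, so confirm your choice and its neighbors with fresh loads.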